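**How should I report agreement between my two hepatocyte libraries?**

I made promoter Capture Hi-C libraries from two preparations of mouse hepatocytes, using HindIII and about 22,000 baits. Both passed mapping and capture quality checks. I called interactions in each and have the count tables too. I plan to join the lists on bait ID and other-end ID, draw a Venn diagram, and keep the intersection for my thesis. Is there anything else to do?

**Best answer**

That diagram would label many reproducible loops as unique to one preparation. Each library samples ligation products sparsely, so a peak often recurs several fragments away. Exact agreement runs from under 10% with ChiCMaxima to about half with GOTHiC, and higher agreement need not mean better loops.

Drop trans and bait-to-bait contacts. For every remaining call, measure the distance to the nearest call for the same bait in the other library. Plot those distances and choose a tolerance covering the cluster near zero, starting at 20 kb. Keep calls supported within that distance in both libraries. If your caller is CHiCAGO, measure agreement this way but take the final list from a joint run.

Report exact and tolerant agreement in each direction, dividing matched calls by that library's total. With ChiCMaxima, a third or more may now match. Results vary between labs, so check yours by overlaying quantile-normalized, smoothed bait profiles and seeing whether unmatched calls sit on shared peaks. Remember that 20 kb is too coarse to single out an enhancer.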